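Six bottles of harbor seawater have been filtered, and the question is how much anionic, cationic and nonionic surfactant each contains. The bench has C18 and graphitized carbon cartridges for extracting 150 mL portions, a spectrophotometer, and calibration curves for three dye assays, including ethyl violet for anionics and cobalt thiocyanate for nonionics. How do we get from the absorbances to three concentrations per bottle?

Run all three assays on each cartridge's extract separately, and add the amounts afterwards. The reason lies in how the color arises.

For a surfactant alone, A = A_blank + mC, where A is absorbance, m is the calibration slope and C is concentration. In a mixture, two assays depart from this line. Anionics probably pair with cationics and keep them from binding dye, so the cationic signal becomes f × mC, where f can approach zero when anionics are in excess. Cationics also add color in the nonionic assay, which can read about threefold high when they dominate.

Both errors depend on what shares the vial. C18 mainly recovers anionics, carbon mainly recovers cationics, and both recover nonionics. Pooling would therefore reunite the cationics with what masks them and expose all the nonionics to cationic interference. Amounts are additive even when colors are not, which leads to this procedure.

1. Pass the filtered water through C18, collect it, and load it onto carbon.
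2. Elute each cartridge into its own vial with 8 mL of acetonitrile.
3. Dry under nitrogen and redissolve each residue in a measured volume of ultrapure water, about 4 mL.
4. From each extract, assay 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Separation is incomplete, so all six readings count.
5. Using each cartridge's procedural blank, calculate C = D × (A − A_blank)/m, where D is any dilution beyond that of the standards.
6. For each class, calculate (C₁V₁ + C₂V₂)/V_sample, where V₁ and V₂ are the redissolved volumes and V_sample is 150 mL.

Spike replicate extracts with cationic standard, since poor recovery suggests remaining masking. Distrust nonionic readings wherever cationics are comparably concentrated. The error sizes rest on few model compounds and are not correction factors, so carry a mixed standard in salt water through every step, report its recoveries, and treat cationics as likely underestimates.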